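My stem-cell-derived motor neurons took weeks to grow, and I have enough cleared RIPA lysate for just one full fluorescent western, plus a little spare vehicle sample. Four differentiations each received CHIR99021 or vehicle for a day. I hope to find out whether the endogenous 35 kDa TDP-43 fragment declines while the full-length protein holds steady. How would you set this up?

Spend your blot on Abcam ab57105. The familiar Proteintech 10782-2-AP has an overlapping immunogen but can reveal only full-length protein, leaving a fragment decline of over 50% invisible.

Reports are mixed and your neurons may differ, so try ab57105 on the spare sample first. Look for a fragment band bright enough to quantify after such a decline. Incubate at 1:1,000 overnight at 4°C and detect with a near-infrared anti-mouse secondary. Take dim and bright scans, measure each band unsaturated, and compare fragment/full-length and each band/loading control with vehicle.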